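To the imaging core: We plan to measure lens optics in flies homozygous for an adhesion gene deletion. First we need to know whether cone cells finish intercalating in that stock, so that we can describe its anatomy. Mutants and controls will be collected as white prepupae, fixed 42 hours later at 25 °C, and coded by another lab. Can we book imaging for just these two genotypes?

Scoring bias would be the common concern, but coding takes care of it. Your design does resemble one that misleads: eliminating an adhesion protein everywhere can spare intercalation, probably by keeping rival junctions evenly matched. Declaring the protein irrelevant would therefore take mosaics, sorted by which cone and pigment cells were mutant.

You are asking only what the homozygous eye looks like, however. Even severe defects in mosaics could not change that answer, because your optical measurements will use homozygotes too.

Book the two genotypes, and interleave their slides within sessions. Take apical stacks from several animals of each, and report the proportion of clusters with a completed polar–equatorial contact per animal.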